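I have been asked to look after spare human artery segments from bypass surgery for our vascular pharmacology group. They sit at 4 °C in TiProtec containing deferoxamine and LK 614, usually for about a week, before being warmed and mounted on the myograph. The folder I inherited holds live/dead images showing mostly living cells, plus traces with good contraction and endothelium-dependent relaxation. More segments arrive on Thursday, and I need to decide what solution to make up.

A live/dead image reports whether membranes are intact, and tissue can pass that test after losing much of its function. So I should ask whether these pictures could be flattering our solution.

The case I know of involves human lung slices kept cold for three or four weeks and warmed in their storage liquid. There, the iron chelators can depress metabolism severalfold while staining looks no worse, and leaving them out is the better choice.

My samples, though, are arteries. In blood vessels, chelators give established protection against iron-dependent cold injury, and the lung finding is no reason to remove it. Our storage is also short. Besides, the myograph traces already show that both muscle and endothelium work after warming, which is the function we care about.

I will make up the usual solution for Thursday with both chelators. Each ring will get its routine contraction and relaxation check before we test any drugs, and I see no need to spend tissue comparing recipes.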